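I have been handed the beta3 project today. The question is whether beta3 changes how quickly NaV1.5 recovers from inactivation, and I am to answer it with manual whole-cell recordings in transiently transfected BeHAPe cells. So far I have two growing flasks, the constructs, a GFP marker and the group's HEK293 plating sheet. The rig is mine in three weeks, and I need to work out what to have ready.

That plating sheet won't transfer. New medium and hard pipetting make this line bleb, and a blebbed cell may never seal, even with beta3 restored.

The slowest job is therefore the medium. I'll take a flask to confluence in IMDM with 10% serum, leave it a further week, then filter the medium at 0.22 µm and refrigerate it.

A day after transfection, I'll detach the cells with Versene and use that conditioned medium for washing, resuspending and plating. I still need single cells, so I'll order 10 µm nylon mesh and strain them immediately, barely pipetting. Our ordinary strainers would let clumps through.

They can rest for 12–16 hours, thinly seeded on 35 mm plastic dishes. I want plenty of dishes, because each lasts only about half an hour in bath solution, and recovery protocols are slow.

This advice comes from one lab's observations and won't remove every bleb. I'll pick smooth cells and count my seals on the first day before promising a finish date.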